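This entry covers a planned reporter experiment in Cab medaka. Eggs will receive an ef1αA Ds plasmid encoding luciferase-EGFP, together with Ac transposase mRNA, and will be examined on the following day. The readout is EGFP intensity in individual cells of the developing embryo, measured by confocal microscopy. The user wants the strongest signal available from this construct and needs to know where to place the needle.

Use the standard cytoplasmic injection.

1. Confirm what will be measured. When day-old Cab eggs are lysed whole, this plasmid with Ac mRNA yields several times more luciferase activity if injected into the yolk. Here the measurement comes from the embryo's own cells, where cytoplasmic injection gives the stronger signal.

2. Collect eggs promptly and orient them so that the cell is visible. You need a clear path for the needle before the first cleavage.

3. Deliver the laboratory's usual plasmid and mRNA dose into the cytoplasm at the one-cell stage. Yolk injection would leave the fluorescence mainly in the yolk, which is of no use for this readout, and would cost a few more eggs.

4. Keep some siblings uninjected and incubate all the eggs at 28°C. The siblings show how much of the image is autofluorescence.

5. Image both groups the next day with identical settings, so that background can be subtracted fairly. No comparison of injection sites is needed, so put all the injected eggs into the cytoplasmic series.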